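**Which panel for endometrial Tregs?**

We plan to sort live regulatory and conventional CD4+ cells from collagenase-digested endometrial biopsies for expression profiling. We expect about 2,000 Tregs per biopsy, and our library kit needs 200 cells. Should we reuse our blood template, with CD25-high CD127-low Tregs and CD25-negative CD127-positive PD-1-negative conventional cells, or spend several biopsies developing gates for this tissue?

**Best answer**

Most people would worry about cell numbers, but you expect ten times what the kit requires.

I would look instead at borrowing a definition from one setting and enforcing it in another. Real members that lack the expected trait get removed before anyone examines them, and those remaining seem to confirm the definition. Geneticists can lose a recessive disease gene this way: they insist on a variant detected in each parent, although software can miss one beside repetitive DNA.

Your equivalent demands are low CD127 on Tregs and no PD-1 on conventional cells. In term decidua, some Tregs express CD127, while PD-1-high FOXP3-negative cells are probably conventional effectors. If endometrium behaves similarly, you would compare a subset of Tregs with mostly resting cells, and could label general activation genes as regulatory.

That is only a suspicion for your tissue, and the decidual reports are themselves mixed, so spend the biopsies. Add CD26 and try CD25-high CD26-low for Tregs, regardless of CD127. Take conventional cells as CD25-low/intermediate, with a gap below the Treg gate and no PD-1 restriction. Fix identically digested, surface-stained aliquots and stain for FOXP3 and Helios. Choose the tissue gate on both its purity and its recovery of double-positive cells, and continue using CD25/CD127 for blood.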